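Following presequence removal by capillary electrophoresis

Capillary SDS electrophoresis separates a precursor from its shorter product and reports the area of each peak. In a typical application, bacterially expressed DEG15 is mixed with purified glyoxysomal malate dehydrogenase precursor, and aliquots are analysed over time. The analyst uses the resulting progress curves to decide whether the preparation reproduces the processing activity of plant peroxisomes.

The choice of substrate matters more here than the precision of the peak areas. The malate dehydrogenase junction is readily cleaved by proteases with no role in targeting-signal removal, and by DEG15 behaving as a general protease. A smooth progress curve can therefore come from a preparation with no detectable native activity.

Base acceptance on two other precursors, thiolase and glyoxysomal citrate synthase. Incubate each with freshly purified enzyme, with inactive enzyme and with buffer alone. Run mature standards, and also enzyme alone, since its own fragments may add peaks. Accept the preparation only when both precursors yield a distinct mature-sized peak unique to the complete, active reaction. Reject one that converts malate dehydrogenase alone. A separate β-casein digest reveals general proteolysis.

Rejection of all soluble bacterial material is a realistic outcome, and supplementation with calcium and calmodulin may make no difference. Functional questions are then better addressed by complementing deg15 knockout plants. Because experience is confined to one expression system, other preparations might succeed. Validate the procedure before routine use, ideally against dimer isolated from plants.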